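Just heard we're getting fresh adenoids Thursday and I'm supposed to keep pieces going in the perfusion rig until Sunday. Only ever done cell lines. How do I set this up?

Use small pieces embedded in agarose, steady perfusion and a static backup. Before Thursday, prepare sterile 0.5% agarose, and have the rig's usual operator help you sterilize the rig and run medium overnight with a blank gel to reveal leaks, bubbles and blockage. Confirm that consent and biosafety approval cover the work, and handle the tissue at BSL-2.

Ask for the adenoids in cold medium, with no formalin, and start within a few hours. Use RPMI with 10% FBS, glutamine, penicillin and streptomycin, plus 50 µg/mL gentamicin and 0.25 to 1 µg/mL amphotericin B, because adenoids are heavily colonized. Wash three times, trim away cauterized or bloody areas, and cut pieces of about 3 mm with a fresh scalpel, keeping them wet. Fix a few immediately and count viability in another as your baseline.

Use four pieces per chamber, since follicle content varies between pieces. Embed them in 300 µL of the agarose cooled to 40 °C, let it set and mount the gel without squeezing it. Leave out any collagen sponges supplied with the rig, because they let lymphocytes wash out and give poorer viability.

The right flow depends on the chamber. With a reversing syringe pump, use 10 mL of medium and alternately infuse and withdraw 3 mL at 1 mL/min, pausing five seconds between strokes. For a one-way rig with no established setting, recirculating 10 to 20 mL at 50 to 100 µL/min is a reasonable start. Run at 37 °C in 5% CO2, equilibrating the medium beforehand to limit bubbles. Separate reservoirs will stop one contaminated piece from spoiling everything. Put spare pieces on medium-soaked gelatin sponges or inserts, with their tops exposed to air, as your static backup.

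On Friday and Saturday, check that every channel is flowing and replace half the medium. A yellow chamber with a red reservoir suggests stalled flow, while yellow throughout suggests too much tissue or contamination. Some cloudiness can simply be lymphocytes leaving the tissue, even with agarose, so look under the microscope for bacteria or yeast before discarding anything.

On Sunday, fix some pieces in formalin for about 24 hours for H&E, and press others through a 70 µm strainer for a viability count. Expect fewer cells and lower viability than in fresh tissue. Dead centers call for smaller pieces next time, whereas uniformly sparse tissue calls for checking that the gel fully covered the pieces, then trying gentler flow.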